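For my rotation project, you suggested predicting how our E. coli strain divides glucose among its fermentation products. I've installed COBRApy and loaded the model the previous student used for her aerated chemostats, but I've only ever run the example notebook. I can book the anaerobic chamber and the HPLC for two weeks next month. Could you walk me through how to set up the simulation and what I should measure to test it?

Start with flux balance analysis on a copy of her model. Reset her chemostat constraints, especially fixed growth, and match your medium. Replace her ATP maintenance too, since aerobic values can overcharge fermenting cells and inflate product yields. Try an ATPM lower bound of 20 mmol/gDW/h, with the biomass reaction's maintenance term (ATP, water, ADP, phosphate and protons together) near zero, keeping building-block ATP. These values may not suit your strain, so vary both and check against measured growth.

Set the lower bound of EX_o2_e to 0 and EX_glc__D_e to -18 mmol/gDW/h, leave products free to exit, and maximise growth with pFBA. Expect formate, acetate and ethanol near 2:1:1, and check their ranges with flux variability analysis.

Grow three cultures at 37°C in well-buffered minimal medium with 20 mM glucose, using anaerobic precultures. Sample hourly for OD and pH, and freeze filtered supernatant to measure glucose, those three products, lactate and succinate. Calibrate OD against dry weight.

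Rerun with your measured uptake and compare growth and product yields per glucose. Use week one as a pilot, and put plastics in the chamber two days early to degas.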